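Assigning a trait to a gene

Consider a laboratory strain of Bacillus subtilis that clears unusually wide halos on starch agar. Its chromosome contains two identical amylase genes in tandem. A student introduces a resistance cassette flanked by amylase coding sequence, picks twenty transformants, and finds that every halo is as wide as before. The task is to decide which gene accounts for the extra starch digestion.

Knockouts of identical tandem copies can be recovered at sharply unequal frequencies. The influential copy may therefore remain intact in all twenty transformants, and their halos cannot establish redundancy. Assign every insertion by PCR, using a primer downstream of the insertion site with either an upstream primer outside the duplication (first copy) or a junction primer (second copy). Verify that the duplication persists. Where one mutant class is absent, compare reporters driven by each copy's upstream region against a promoterless control. Such evidence is indirect, and proof of necessity still requires the missing knockout.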